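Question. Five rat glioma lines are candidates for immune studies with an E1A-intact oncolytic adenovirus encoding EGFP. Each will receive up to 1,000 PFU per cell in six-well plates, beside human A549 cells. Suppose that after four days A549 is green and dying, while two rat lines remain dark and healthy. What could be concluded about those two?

Model answer. A dead stock is excluded by the A549 response. However, both readouts lie several steps beyond entry, and a test with extra requirements misses positives that fail them. Likewise, chemists infer a sulfate on a heparin fragment when an enzyme won't cut it, yet many fragments lacking that sulfate also resist, some probably because the enzyme prefers a particular neighbouring sugar. Here, an infection that stalls early would pass for no infection, costing a usable model.

We could conclude only that reporter and killing were undetectable. Dark, surviving mouse tumor cells can express the early viral protein E1A, raise MHC I and CD80, and respond to treatment in vivo. For rats this is a suspicion, so blot for E1A at 24 and 48 hours against an immediately washed sample, and keep either line if it makes new E1A.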